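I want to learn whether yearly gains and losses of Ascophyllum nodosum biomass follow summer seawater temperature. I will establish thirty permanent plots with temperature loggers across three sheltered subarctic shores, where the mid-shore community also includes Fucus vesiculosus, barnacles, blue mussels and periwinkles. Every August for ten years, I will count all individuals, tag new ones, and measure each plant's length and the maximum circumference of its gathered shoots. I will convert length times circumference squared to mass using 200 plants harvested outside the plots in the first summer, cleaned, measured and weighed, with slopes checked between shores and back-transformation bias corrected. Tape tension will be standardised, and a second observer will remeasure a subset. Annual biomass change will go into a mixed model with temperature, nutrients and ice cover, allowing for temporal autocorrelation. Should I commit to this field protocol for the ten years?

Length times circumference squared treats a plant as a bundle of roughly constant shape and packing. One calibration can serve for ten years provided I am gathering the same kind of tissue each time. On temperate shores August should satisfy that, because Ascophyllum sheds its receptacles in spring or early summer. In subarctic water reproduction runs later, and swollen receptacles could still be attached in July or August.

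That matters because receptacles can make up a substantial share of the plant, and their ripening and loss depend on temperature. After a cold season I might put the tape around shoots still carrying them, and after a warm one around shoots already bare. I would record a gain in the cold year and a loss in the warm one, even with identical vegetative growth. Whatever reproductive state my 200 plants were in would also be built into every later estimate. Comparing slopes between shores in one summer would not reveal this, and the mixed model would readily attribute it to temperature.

What else could end up inside the tape? Blue mussels live on these shores, and their young can settle on seaweed in numbers that vary greatly between years. My calibration plants will be clean, but my tagged plants may not be, and ten percent extra girth would read as about twenty percent extra mass. Both observers would agree on that false gain. Nor could I count on removing the mussels, because their byssus threads could tie the shoots together, and pulling them apart risks breaking off the biomass I am following.

I will therefore replace maximum circumference from the first summer. I will measure length and the circumference around all shoots at a fixed height a few centimetres above the holdfast, which leaves the canopy alone and also keeps the tape below the receptacles. The 200 harvested plants will be measured the same way before cleaning and weighing. The fit may be looser, but scatter among plants largely averages out, whereas a shared error in a mussel year does not. I will also note fouling at each census.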